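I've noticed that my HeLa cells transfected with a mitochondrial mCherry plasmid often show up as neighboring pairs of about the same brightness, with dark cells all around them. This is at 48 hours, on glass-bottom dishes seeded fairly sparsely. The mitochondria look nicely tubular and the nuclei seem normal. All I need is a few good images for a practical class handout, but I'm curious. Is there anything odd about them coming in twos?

Nothing odd at all. They're almost certainly sisters: one cell took up the plasmid and then divided. HeLa cells divide roughly once a day, and the daughters share the mother's plasmid and mCherry-labeled mitochondria about equally, hence the matching brightness. They also don't wander far, so on a sparse dish they stay side by side among untransfected neighbors. You may find the occasional group of four, too.

With tubular mitochondria and normal nuclei, they're ready to photograph. Choose flat, moderately bright pairs, since the brightest cells are more prone to clumped mitochondria. Use a 60x or 63x oil objective and focus near the glass, where the thin cell edges show individual tubules best. If you're imaging live, keep them warm and the light low, because stressed mitochondria fragment. Ten minutes in Hoechst 33342 at about 1 µg/mL will reveal the nuclei of the dark cells as well.

For the handout, inverted grayscale prints much better than red on black. Add a scale bar, and consider asking the students why the cells come in twos.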